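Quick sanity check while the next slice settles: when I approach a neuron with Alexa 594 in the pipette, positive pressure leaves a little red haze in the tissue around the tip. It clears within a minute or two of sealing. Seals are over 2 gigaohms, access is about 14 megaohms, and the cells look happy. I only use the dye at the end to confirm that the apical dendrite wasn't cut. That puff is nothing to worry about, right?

Right, that's normal. Positive pressure pushes a little internal solution into the tissue, and the dye washes away once you seal. With those seals, that access and a haze that clears within minutes, your dendrite check will be fine, so carry on as you are.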